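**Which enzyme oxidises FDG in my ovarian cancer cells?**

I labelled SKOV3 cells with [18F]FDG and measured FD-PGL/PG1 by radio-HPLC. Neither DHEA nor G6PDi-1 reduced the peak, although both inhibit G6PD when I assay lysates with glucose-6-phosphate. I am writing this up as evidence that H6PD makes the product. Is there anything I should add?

**Best answer:** You validated both drugs on glucose-6-phosphate, which cannot tell you which way FDG metabolism will move. Both can boost uptake and FD-PGL/PG1, even where G6PD knockdown shrinks that peak and H6PD knockdown does little.

Repeat your lysate assay using FDG-6-phosphate, with and without each drug. Then, crucially, knock down the two enzymes separately, blot both at about 72 hours, and relabel the cells. Name an enzyme only if losing it lowers the peak. Other labs report mixed outcomes, so test this in your line.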